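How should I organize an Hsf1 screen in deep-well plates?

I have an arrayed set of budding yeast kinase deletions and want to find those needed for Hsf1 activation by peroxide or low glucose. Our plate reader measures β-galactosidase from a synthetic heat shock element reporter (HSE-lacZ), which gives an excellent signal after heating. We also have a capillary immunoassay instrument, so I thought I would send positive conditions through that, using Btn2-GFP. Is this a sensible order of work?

Most people validate with heat, screen with one reporter and confirm with another, but that can eliminate real responses at both stages. HSE-lacZ can detect peroxide while nearly missing starvation, and Btn2-GFP and Hsp26-GFP can have the opposite preference. Your plate reader could drop low glucose, and your capillary assay could then reject peroxide. I would work in this order.

1. In each background, make separate strains carrying HSE-lacZ, BTN2-GFP and HSP26-GFP, with the tags at the native loci. Normalize enzyme activity to milligrams of protein and tagged proteins to actin.
2. Hold wells at a cuvette-equivalent OD600 of 0.2-0.8. Crowding weakens heat induction, and stationary cells already contain abundant Hsp26.
3. Move cells from 30°C to 42°C for 20 minutes. This qualifies reporters for heat only.
4. Most importantly, run wild-type plates crossing all reporters with both stresses, varying dose and time. Take peroxide into the millimolar range, including 3 mM for 30 minutes. Follow 0.05% against 2% glucose for several hours, expecting a small rise. Transfer mock wells too, since fresh medium changes responsiveness.
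5. Calculate treated signal over matched mock, and give each stress its reproducible responders. Any new stress gets all three reporters.
6. Accept a rise in any one as a candidate. If none rises, write "activation not detected."
7. Mutate the responding promoter's HSEs to test Hsf1 dependence, because native promoters also answer to Msn2 and Yap1.
8. Read each deletion with the reporter chosen for that stress, and show with a second stress that the reporter still works. Heat will not always serve, since a deletion can remove that response specifically.

The evidence for these blind spots is thin, comes from protein readouts and is mixed across labs. Let your wild-type plates decide before you commit the collection.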